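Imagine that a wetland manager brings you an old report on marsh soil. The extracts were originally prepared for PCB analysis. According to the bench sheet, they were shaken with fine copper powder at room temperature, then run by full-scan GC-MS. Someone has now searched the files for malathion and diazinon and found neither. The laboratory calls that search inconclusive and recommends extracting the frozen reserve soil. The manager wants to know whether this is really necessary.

Yes, it is. EPA Method 3660B cautions that copper can degrade both pesticides, and the laboratory is reading that caution correctly.

When would I challenge that reading? I would do so if the extracts had sat in a refrigerator overnight with coarse granules, 10–40 mesh, that had been acid-activated and thoroughly rinsed. Limited evidence from clean solvent suggests that most of each pesticide survives that treatment, so predicting heavy losses would be a mistake. But look at our bench sheet. It says fine powder, the very material the caution was written about. An absent peak could mean clean soil, or it could mean that the cleanup destroyed the compound.

So we proceed in the ordinary way. First, mark the two pesticide results as inconclusive. Do not rescue them with an assumed recovery factor, and take no comfort from good PCB recoveries, because PCBs are much less reactive.

Second, extract the reserve soil by a procedure suitable for these pesticides. Note its age, since storage can cause losses too, and collect new soil if it is past its holding time.

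Third, remove the sulfur with a cleanup the laboratory has validated for these targets, such as gel permeation or tetrabutylammonium sulfite.

Fourth, show that the cleanup works. Prepare three treated standards and three untreated ones, and put in the internal standard once cleanup is over. Divide each pesticide area by the internal standard area. Then divide the treated value by the untreated value and multiply by a hundred. That is your percentage recovery.

Fifth, carry a blank through the treatment, along with a spiked marsh extract, remembering to subtract whatever the unspiked extract contains.

Last, inspect m/z 64 and 256 to see that the sulfur is gone. If the controls pass and the pesticides are still missing, you can report them as undetected at your stated limit.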